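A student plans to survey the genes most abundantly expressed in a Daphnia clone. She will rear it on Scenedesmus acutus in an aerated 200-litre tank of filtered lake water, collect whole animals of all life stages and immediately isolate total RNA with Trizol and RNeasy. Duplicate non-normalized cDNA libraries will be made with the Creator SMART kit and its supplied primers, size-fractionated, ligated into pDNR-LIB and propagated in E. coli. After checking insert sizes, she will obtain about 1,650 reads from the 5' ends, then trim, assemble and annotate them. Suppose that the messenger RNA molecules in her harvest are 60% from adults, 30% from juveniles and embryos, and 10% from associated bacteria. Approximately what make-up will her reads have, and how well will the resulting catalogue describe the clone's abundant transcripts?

Let's follow the messages out of the tank. The animals feed until collection and go straight into Trizol, leaving little time for stress to reshape their abundant transcripts. Bacterial RNA is released and purified alongside theirs, but then each molecule meets the kit's oligo(dT) primer. A Daphnia message offers a long poly(A) tail and is copied, whereas a bacterial message usually has a short tail or none and is passed over. Occasional mispriming should leave us roughly 1% bacterial reads or fewer. Algal messages from the gut do have tails, but they are being digested and are greatly outnumbered, so we expect few.

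Next, our cDNA passes through PCR, fractionation and ligation. Very small molecules are removed and long ones compete poorly, which shuffles the rankings but should not hide most abundant transcripts.

So we divide the reads in the ratio 60 to 30, giving about two-thirds from adults and one-third from juveniles and embryos, or roughly 1,100 and 550 before trimming losses, with almost none from bacteria. The catalogue should describe the pooled harvest's abundant transcripts well, including ribosomal protein, muscle, cuticle and mitochondrial sequences. A transcript at 0.5% should appear about eight times, while rare ones will often be missed.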